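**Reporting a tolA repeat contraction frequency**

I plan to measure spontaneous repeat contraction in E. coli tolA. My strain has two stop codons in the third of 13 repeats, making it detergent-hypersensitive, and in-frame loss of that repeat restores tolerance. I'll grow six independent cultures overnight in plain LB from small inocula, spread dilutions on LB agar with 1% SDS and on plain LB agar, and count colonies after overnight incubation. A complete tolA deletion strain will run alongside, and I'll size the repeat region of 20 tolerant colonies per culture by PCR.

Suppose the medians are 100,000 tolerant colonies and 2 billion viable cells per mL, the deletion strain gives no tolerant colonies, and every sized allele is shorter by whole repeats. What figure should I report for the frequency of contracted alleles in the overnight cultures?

Your medians give 100,000 divided by 2 billion, so what needs settling is whether those colonies represent alleles already in the culture, and which alleles they represent.

One concern is that SDS might provoke contractions after plating. To change the figure materially, this would have to produce a large share of the colonies. A hypersensitive cell on 1% SDS would need to rearrange the repeat, make functional TolA and repair its envelope before the detergent killed it. Stress-associated mutation is plausible when selection leaves cells alive for days, but here selection is lethal and you count after one night. Recombination or slippage within a long tandem array during growth can readily account for your numbers, so I would expect any contribution on the plate to be small.

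The other concern is what the selection can see. A contraction scores only if it removes both stops, preserves the frame and leaves enough TolA function for growth on SDS. Contractions elsewhere in the array remain sensitive, and very short alleles may plate less efficiently. The total across all contractions could therefore be several times higher, but that limits how you label the measurement without invalidating it. The absence of colonies from the deletion strain argues against tolerance arising independently of TolA, and finding whole-repeat losses in all 120 sized colonies means that no correction for other kinds of revertant is warranted.

Report about 5 × 10⁻⁵ per viable cell, or one in 20,000, as the frequency of spontaneous contractions that remove the stop-containing repeat and restore SDS tolerance. Calculate the ratio for each culture and give the median and range. Describe it as a frequency, since it includes descendants of earlier events and any growth advantage they had in LB, and so is not a rate per generation.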